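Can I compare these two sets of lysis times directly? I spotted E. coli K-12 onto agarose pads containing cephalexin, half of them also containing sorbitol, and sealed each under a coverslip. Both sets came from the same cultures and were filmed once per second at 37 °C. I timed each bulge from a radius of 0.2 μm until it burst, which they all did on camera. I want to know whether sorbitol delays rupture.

Best answer: Yes, compare them directly. You would need more care if either group were perfused, because even gentle flow can detach bulges, which then stop growing and persist. In that case you would score detachment as its own outcome and run a matched flow-only control. Both of your groups sit on sealed pads, however, so there is no flow to pull bulges off or to be mistaken for a sorbitol effect. Plot both lifetime distributions, use a rank-based comparison, and report the difference in medians with a bootstrap interval.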